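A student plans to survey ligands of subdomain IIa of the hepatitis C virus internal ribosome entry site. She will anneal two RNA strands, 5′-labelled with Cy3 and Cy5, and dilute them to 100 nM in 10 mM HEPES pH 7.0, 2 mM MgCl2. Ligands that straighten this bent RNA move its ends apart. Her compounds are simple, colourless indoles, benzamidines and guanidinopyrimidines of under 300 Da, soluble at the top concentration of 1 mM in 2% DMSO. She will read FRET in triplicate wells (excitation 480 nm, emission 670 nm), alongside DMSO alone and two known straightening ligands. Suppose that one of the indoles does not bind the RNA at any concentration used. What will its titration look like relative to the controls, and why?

I picture the signal first: light at 480 nm excites Cy3, which transfers energy to Cy5 across the bent RNA, giving emission at 670 nm. Straightening separates the dyes and lowers that emission. A nonbinding indole leaves the geometry alone, so I need to ask what else distinguishes its wells from the DMSO controls.

At 1 mM it is in ten-thousandfold excess over RNA, so its own absorbance or fluorescence deserves a thought, and a DMSO control would not subtract either. But simple indoles absorb in the ultraviolet, around 270 to 300 nm, and typically emit near 350 nm. A colourless one absorbs essentially nothing at 480 nm or at the dyes' emission wavelengths, so it should neither glow nor screen their light. Since it stays soluble, precipitate will not scatter light either.

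Could it quench the dyes directly? Indoles quench some fluorophores by electron transfer, but Cy3 and Cy5 are relatively insensitive to this. Even with diffusion-limited collisions, 1 mM quencher and a lifetime of about a nanosecond give a rough loss of only 1%. A larger effect would need appreciable complex formation with the dyes, which is unlikely for a simple indole at this concentration.

DMSO can slightly alter dye brightness and RNA stability, but 2% should leave the magnesium-stabilised fold intact, and holding it constant across wells cancels that small effect.

I therefore expect a flat titration, matching DMSO alone within measurement scatter up to 1 mM, while the two known ligands give concentration-dependent falls in FRET. With the indole, the RNA stays bent, the dyes remain the same distance apart, and the compound contributes no appreciable optical signal of its own.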